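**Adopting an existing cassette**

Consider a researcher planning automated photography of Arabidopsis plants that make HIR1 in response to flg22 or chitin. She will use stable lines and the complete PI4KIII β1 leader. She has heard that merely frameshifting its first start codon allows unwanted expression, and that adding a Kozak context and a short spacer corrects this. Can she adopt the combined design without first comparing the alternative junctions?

Yes. With this leader in stable Arabidopsis, the combined cassette responds to both elicitors and carries HIR1 with normal growth, normal seed weight and no lesions. Partial designs leak, and with a cell-death payload they damage the plants. The leak is best explained by ribosomes bypassing the upstream start, though her choice does not depend on that inference.

She must copy the design in full. All 576 nucleotides of the leader are retained, and a strong Kozak context directly precedes the upstream start. Five histidine codons supply a 15-nucleotide spacer, and one thymine supplies the frameshift, giving a 19-nucleotide interval with the three native bases. HIR1 begins at the downstream start. No further start codon should occur in the junction, and no stop should interrupt the upstream frame before HIR1.

A preliminary comparison of junctions becomes worthwhile when the leader or host changes, and she is changing neither. She should proceed to transformation and select lines in the ordinary way, looking for more protein, with unchanged mRNA, in elicited than in mock-treated tissue.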